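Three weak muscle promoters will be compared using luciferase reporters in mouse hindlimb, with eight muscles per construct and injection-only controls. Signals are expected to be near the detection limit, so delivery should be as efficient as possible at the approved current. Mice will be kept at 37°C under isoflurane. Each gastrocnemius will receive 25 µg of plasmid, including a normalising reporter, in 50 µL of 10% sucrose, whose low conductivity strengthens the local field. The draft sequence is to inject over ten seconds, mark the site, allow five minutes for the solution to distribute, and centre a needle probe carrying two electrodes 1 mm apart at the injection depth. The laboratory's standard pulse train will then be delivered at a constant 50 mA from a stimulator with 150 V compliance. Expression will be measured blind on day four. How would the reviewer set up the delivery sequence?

With signals near the detection limit, poor delivery could make all three promoters indistinguishable from background. The normalising reporter corrects for variation between muscles, and blinding protects the comparison, but neither can recover a signal that is too small to measure. Ten percent sucrose is close to isotonic, so osmotic injury worries me little. What matters most is the field the fibres experience during the pulses.

At constant current, the local field equals current density divided by conductivity. Sucrose therefore helps only while it keeps the region around the electrodes poor in ions. A pause for distribution makes sense when plasmid in saline must spread through a large volume between widely spaced electrodes. Here the electrodes are 1 mm apart, and 50 µL should cover that region as soon as it is injected.

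What happens to the sucrose during five minutes in warm, perfused muscle? Small ions diffuse roughly half a millimetre to a millimetre in that time, and solution spread in thin layers between fibres will regain salt much sooner than a compact drop would. Conductivity should rise towards that of ordinary muscle, so the same 50 mA will produce a weaker field. The stimulator would report the correct current while fewer fibres took up plasmid, and a weak promoter could be scored as inactive.

Pulsing earlier does mean facing a higher resistance. The stimulator can sustain 50 mA only up to 3 kilohms, and I cannot calculate the load without the electrode dimensions. Reaching that limit would cap the voltage and reduce the current, so it is worth measuring.

I am confident about the direction of the effect, though not its size. I would drop the five-minute wait, position the probe first, inject at its tip over ten seconds, and pulse immediately, with the same timing for every muscle. On the first muscle, I would record the voltage and delivered current to confirm that the stimulator stays within compliance.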